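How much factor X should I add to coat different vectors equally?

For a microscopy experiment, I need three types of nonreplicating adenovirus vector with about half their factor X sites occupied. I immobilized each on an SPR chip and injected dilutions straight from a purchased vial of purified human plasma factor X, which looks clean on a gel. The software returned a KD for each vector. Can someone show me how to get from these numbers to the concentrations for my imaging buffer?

For independent sites, occupancy is C/(C + KD), where C is free factor X, so half occupancy requires C = KD. Any error in KD carries straight into your coating, and I would remeasure yours first.

Plasma-derived factor X can contain active factor Xa, which interferes with SPR on some adenovirus types but not others. One vial therefore does not ensure comparable constants. Gels can miss the contaminant, and size exclusion removes it poorly.

1. Most importantly, treat the factor X for all three vectors with GGACK at a final 125 µM for 30 minutes on ice. This irreversibly blocks Xa while leaving the hexon-binding Gla domain available.
2. Dialyze protein and vectors separately at 4°C into 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4, to clear free inhibitor and match buffers.
3. Recheck the protein concentration. An A280 of 1.16 over 1 cm corresponds to about 17 µM.
4. Supplement fresh dialysis buffer with 0.1% BSA and 0.05% polysorbate 20 for the run.
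5. Load a new chip with the lowest usable particle level, within roughly 300–5,000 response units. Any proteolysis on your old chip would be permanent.
6. After a pilot, inject at least four concentrations bracketing each KD at 50 µL/min. Duplicate one, and extend one dissociation for tight binders.
7. Regenerate for two minutes with 3 mM EDTA replacing the divalent cations, then re-equilibrate for one minute.
8. Subtract reference and blank signals, fit globally to a 1:1 model, and use KD = koff/kon only where the curves fit.

The interference is a reported observation with no established size, direction or mechanism. You can test it with treated and mock-treated protein on separate fresh surfaces. Confirm inhibition with a chromogenic Xa substrate, then calculate your additions, allowing for the protein that the particles bind.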